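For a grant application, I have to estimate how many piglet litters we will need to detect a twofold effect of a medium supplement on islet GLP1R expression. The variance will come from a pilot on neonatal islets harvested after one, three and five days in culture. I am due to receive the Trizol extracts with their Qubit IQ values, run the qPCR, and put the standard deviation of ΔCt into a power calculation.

My litter count will scale roughly with the variance, so I need to know what is producing the spread. Day 1 worries me. Neonatal pig islet RNA is generally heavily degraded then, to a degree that varies widely, and a decent IQ won't rule that out. Such extracts amplify late or drop out, though the evidence for this is modest. I could end up requesting animals to overcome scatter caused by damaged RNA.

Before any cDNA, I'll run the whole pilot on the Bioanalyzer for RNA integrity numbers (RIN). With input held constant, I'll chart unnormalised reference-gene Ct against RIN and find where it turns upward. Samples poorer than that come out, and the groups left must resemble each other in integrity. Only then will I calculate the standard deviation, allowing separately for samples lost at screening.

The proposed experiment must use the same screen for my estimate to apply. If day 1 fails as a whole, I'll design and power it from day 3 onward.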